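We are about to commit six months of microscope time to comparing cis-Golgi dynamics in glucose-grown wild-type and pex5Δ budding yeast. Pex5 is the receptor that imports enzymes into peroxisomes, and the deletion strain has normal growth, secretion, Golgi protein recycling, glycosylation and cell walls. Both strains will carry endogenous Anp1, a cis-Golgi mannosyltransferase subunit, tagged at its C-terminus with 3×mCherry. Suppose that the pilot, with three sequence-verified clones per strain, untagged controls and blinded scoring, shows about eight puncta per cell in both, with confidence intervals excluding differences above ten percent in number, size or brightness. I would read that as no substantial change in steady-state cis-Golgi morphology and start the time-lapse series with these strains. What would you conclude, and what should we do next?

The proposed reading is narrow, and the pilot would support it unless the puncta misreport the cis-Golgi or the tag conceals a difference between strains.

One possibility is specific to this mutant. If the fusion carried an accidental peroxisomal targeting signal, Pex5 could redirect it in wild type alone. However, standard mCherry does not end in a typical signal of that kind, and Anp1 is known to be a membrane protein whose C-terminus lies in the secretory lumen, away from cytosolic Pex5. Redirection should also produce a difference in number or brightness, which the pilot excludes within ten percent.

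Another is that the triple tag clusters or mislocalises Anp1 equally in both strains. Tandem fluorescent proteins can do this, and red signal can accumulate in the vacuole. Yet about eight puncta per cell is a plausible appearance for the dispersed Golgi of budding yeast, and nothing described suggests vacuolar or endoplasmic reticulum accumulation. For an artefact to produce a false match, it would also have to hide a real defect, and the mutant's normal secretion, recycling, glycosylation and walls give independent reason to doubt that one exists. Peroxisomal metabolism is largely dispensable on glucose, so similarity is the biologically expected outcome.

Clonal accidents, autofluorescence and scoring bias are covered by the verified clones, untagged controls and blinding. Nor is this merely a failure to reach significance, because the confidence intervals put a useful bound on the difference. Slow mCherry maturation could leave some molecules dark, but a recycled resident enzyme has time to mature, and both strains carry the same tag.

Equal snapshots could still conceal different kinetics, since cisternae that form and mature twice as fast would give the same count. That limits the conclusion to morphology, as proposed, and is precisely what the movies will test.

It is reasonable to conclude, with good confidence, that deleting PEX5 causes no substantial change in steady-state cis-Golgi morphology in glucose at light-microscope resolution. The time-lapse series should start with these strains.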